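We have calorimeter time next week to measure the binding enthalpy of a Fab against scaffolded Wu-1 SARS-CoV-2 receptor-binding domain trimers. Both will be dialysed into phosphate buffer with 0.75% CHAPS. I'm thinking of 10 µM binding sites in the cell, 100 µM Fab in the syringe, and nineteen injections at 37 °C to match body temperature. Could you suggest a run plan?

People normally justify 37 °C by citing a melting point near 49 °C, but in 0.75% CHAPS at least one of these trimers is already around its unfolding midpoint at 37 °C. Your heats could then include Fab-driven refolding, which a dilution blank cannot subtract.

First obtain tryptophan-fluorescence melts, from 20 to 95 °C, of your dialysed trimer and a detergent-free portion of that batch in the same run. Experience with detergents is mixed across labs, so let this pair tell you whether CHAPS matters. The cell must stay cooler than the first sign of unfolding in your dialysis buffer.

I would try 25 °C, though free trimers aren't guaranteed to be stable there. Keep some at that temperature for the length of a titration and test ACE2 binding against stock from −70 °C. Any loss means going colder.

If both checks pass, titrate at 25 °C, subtract a Fab-into-buffer blank, and report the enthalpy for that temperature and buffer.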